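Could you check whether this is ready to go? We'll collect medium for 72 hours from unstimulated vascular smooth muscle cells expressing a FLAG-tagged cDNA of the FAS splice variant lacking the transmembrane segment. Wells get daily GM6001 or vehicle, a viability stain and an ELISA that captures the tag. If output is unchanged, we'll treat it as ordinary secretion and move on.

Leakage from dying cells is the familiar worry, and your viability stain will show whether any are dying. The design also resembles a risky one, in which days of drug-resistant release are taken to mean that no protease is involved. Membrane-bound FAS can keep being shed under GM6001 while depending on ADAM17, though no one knows why.

That error requires a shedding step to overlook. Your variant has no membrane anchor to be cut from, and tag capture keeps the cells' own anchored FAS out of the measurement. Secretion is therefore the right reading. Go ahead with the 72-hour collection and the vehicle comparison as planned, without adding an ADAM17 knockdown.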